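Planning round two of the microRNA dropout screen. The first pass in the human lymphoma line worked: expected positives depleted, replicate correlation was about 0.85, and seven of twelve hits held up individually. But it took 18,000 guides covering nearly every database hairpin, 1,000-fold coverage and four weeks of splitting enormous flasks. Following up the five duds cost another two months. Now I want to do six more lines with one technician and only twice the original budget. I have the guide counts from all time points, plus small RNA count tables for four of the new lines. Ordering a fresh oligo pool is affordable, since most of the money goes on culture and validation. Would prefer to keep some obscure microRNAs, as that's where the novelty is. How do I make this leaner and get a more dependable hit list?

I'd order about 3,000 guides, cutting doubtful annotations and unexpressed hairpins. Take MirGeneDB entries above roughly 10 reads per million in any line, and sequence the two missing lines. Add 50 to 100 obscure candidates with precise 5' ends and AGO loading or Drosha dependence in public data. Search their mature sequences against T2T-CHM13 and flag ribosomal DNA matches, such as miR-1275. Whether those repeats supply mature RNA is disputed, so check that knockout removes it.

Use five guides per hairpin, plus essential and safe-cutting controls. First check whether these filters retain your seven hits and reject the duds, also looking for multimapping guides, amplified loci and overlapping essential genes.

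Run duplicates at 500-fold coverage, or 1.5 million cells each, stopping at three weeks if your earlier time points recover the hits.

Require at least two concordant guides, correct for copy number, and validate in parallel GFP competition assays so that duds fail quickly.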